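Anyone tracking Listeria through a factory would expect all members of a clone to share its lineage marker. Some nevertheless lack that gene, so a PCR screen can reject isolates whose genomes are otherwise nearly identical to the strain being sought.

Likewise, a short PCR target reveals papillomavirus integration only when the viral DNA is disrupted within it. Breaks elsewhere leave the signal normal, and integration is undercounted. Neither negative excludes forms that the test cannot see.

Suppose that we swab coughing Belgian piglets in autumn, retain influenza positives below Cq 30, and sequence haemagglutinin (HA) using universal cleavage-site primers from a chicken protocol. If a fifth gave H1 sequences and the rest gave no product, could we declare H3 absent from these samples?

| Case | Site examined | What escapes |
|---|---|---|
| Listeria | Marker gene | Clone members without it |
| Papillomavirus | Short target | Breaks outside it |
| Piglets | Two primer sites | HAs that differ there |

H3 could be among the blanks, so declaring it absent risks understating diversity. Papillomavirus needs more of the genome covered, whereas this assay needs more lineages covered.

Universal HA primers proved mainly on avian viruses can fail on most European pig swabs despite high loads, probably because of mismatches. Do not substitute another degenerate pair. Pool one 180–230-base pair each for avian-like H1, human-like H1, pandemic H1 and H3, at 0.2 µM per primer. Tentatively expect cumulative success near 90% at these loads, and report the remainder as untyped.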